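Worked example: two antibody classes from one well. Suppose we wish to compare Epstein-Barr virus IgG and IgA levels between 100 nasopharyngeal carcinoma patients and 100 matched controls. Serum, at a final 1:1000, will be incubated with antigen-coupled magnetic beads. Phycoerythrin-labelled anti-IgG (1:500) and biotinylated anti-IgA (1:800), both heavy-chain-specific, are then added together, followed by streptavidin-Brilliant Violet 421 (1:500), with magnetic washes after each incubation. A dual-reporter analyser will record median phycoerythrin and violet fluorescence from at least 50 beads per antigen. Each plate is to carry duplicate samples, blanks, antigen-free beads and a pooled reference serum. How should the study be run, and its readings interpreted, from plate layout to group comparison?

Your two classes share a bead, so I would first consider whether abundant IgG could displace IgA or saturate the antigen. At 1:1000, this should mostly affect the strongest sera. It would tend to compress the patients' elevation, and would have to be severe to erase the large IgA differences expected. The same dilution may leave weak IgA near background, which is reasonable for healthy carriers. A pilot with several strong and weak sera at 1:100, 1:1000 and 1:10,000 will establish the usable range.

The other question is whether IgG signal could appear in the IgA channel. Heavy-chain-specific reagents, washes and the wide spectral separation of phycoerythrin and Brilliant Violet 421 make substantial leakage unlikely. Running each detection reagent alone beside the combination in that pilot will confirm this.

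I would run the study as designed. Your 400 sample wells fit on five 96-well plates, each holding 20 matched pairs in duplicate, with 16 wells left for blanks and reference serum dilutions. Keep pairs together, randomise their positions, include antigen-free beads in every well, and use a reference pool positive for both classes. Hold reagent lots and incubation times constant and protect the dyes from light. For each antigen and channel, require 50 beads, correct for blank and antigen-free bead background, average the duplicates and normalise to the plate reference. Repeat discordant duplicates, roughly those with a CV above 20% at clear signal, and dilute saturated sera further. Compare log-scale values within matched pairs, allowing for readings below the quantification limit, and report effect sizes and ROC curves. Expect capsid and EBNA1 IgG in nearly everyone, with higher levels in patients, and sharper separation by IgA and early antigen responses. Interpret each channel as a relative level of its own class, since violet and phycoerythrin units cannot give an IgA-to-IgG concentration ratio.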